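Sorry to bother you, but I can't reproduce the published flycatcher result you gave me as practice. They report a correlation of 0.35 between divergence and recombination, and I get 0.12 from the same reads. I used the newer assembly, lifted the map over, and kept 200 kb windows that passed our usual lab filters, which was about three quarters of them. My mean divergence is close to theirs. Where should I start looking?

It's no bother. I'd start with the quarter of windows you filtered out. In birds, coverage and missingness filters tend to remove GC-rich microchromosomes and chromosome ends, where recombination is highest. Losing those can flatten a correlation while barely moving mean divergence. Plot divergence against recombination with kept and dropped windows in different colors, then recalculate using all windows and using the paper's filters. If you get near 0.35, relax your filters one at a time to find the one responsible.

Next, check the liftover. Plot genetic against physical position for each chromosome, which should give a steadily rising curve. Reversals or jumps mark places where the assemblies disagree and rates may be spurious. Lift the markers themselves, remove those out of order, and recalculate cM/Mb, making sure unmapped windows are missing rather than zero.

Then confirm that you're calculating the same statistic: Pearson or Spearman, any transformation, the same site classes, and pooled or within chromosomes. Window size matters too, since 200 kb estimates are noisier than 1 Mb ones and usually correlate less strongly.

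If the gap remains, get their window table, if available, and swap in their divergence and recombination columns one at a time on matched windows. Rerun on the old assembly only as a last resort. You may well have made no mistake, and finding which choice matters is a useful result.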